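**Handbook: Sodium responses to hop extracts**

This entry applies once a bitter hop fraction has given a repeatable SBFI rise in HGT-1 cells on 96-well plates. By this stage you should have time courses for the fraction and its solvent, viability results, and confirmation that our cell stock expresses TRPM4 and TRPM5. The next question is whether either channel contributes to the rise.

1. **Begin with separate knockdowns of TRPM4 and TRPM5.** Simply adding a blocker can give the wrong answer. Expect 500 μM TPPO alone to match the signal from 3 mM caffeine, and the pair to give about twice as much, despite caffeine's strong dependence on TRPM5. Viability tests will not warn you. Nicotine depresses resting sodium, and 9-phenanthrol overlaps SBFI's spectrum and resists washout.

2. **Include mock and non-targeting transfections, and run qPCR.** These separate silencing from handling effects. Losing 40–70% of the transcript can be enough.

3. **Treat every group with solvent and with hop fraction.** Each group needs its own baseline. Include 3 mM caffeine as a reference.

4. **Use six wells per condition in at least four independent experiments.** Even caffeine adds only about 4%, which noise can easily obscure.

5. **Read every five minutes, exciting at 340/380 nm and collecting at 500 nm.** Compare the ratios, R, at 30 minutes so that exposure is equal.

6. **Calculate response as R(agonist)/R(solvent) − 1 and inhibition as 1 − response(knockdown)/response(control).** A reduction that repeats across experiments supports a role for the channel, even if TPPO fails to lower the signal.

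7. **Titrate any blocker alone before using it.** The TPPO warning rests on one high concentration, so a lower one may spare the baseline. Run solvent, agonist, blocker and both, comparing both minus blocker with agonist minus solvent. If every dose shifts the baseline, use knockdown alone, because subtraction may miss inhibition. Suspect another target if the drug still acts after silencing.

8. **Verify the signal.** Sodium-free buffer should abolish it, and histamine, which acts through another pathway, should not produce it. Use elemental mass spectrometry where available, because fluorescence percentages are not concentration changes.

9. **Assay proton secretion separately.** It usually falls much less than the sodium response.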